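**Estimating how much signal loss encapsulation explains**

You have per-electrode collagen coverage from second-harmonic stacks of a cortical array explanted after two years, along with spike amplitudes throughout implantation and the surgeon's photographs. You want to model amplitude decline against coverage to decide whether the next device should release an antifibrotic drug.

The usual approach masks vessels and treats the remaining collagen as fibrosis, but that also counts native pia dragged onto the tips at explantation. Tissue that arrived at removal cannot explain earlier decline, and including it can hide or create an association.

Before fitting, return to the unmasked stacks and trace the vessels from the tip side. Mirror the traces and lay them over the pre-implant cortex photograph at the array's documented position and orientation. Coinciding paths indicate pia. This check is not well validated, so make sure deliberately misaligned overlays agree less well.

For matched electrodes, large spikes support cortical penetration and later displacement of pia. Examine late recordings too, as meningeal growth may have lifted the array. Poor recordings leave tip position uncertain.

Classify coverage as pial, probably fibrotic, or unresolved, looking separately for cellular collagen that extends down from the base without clear vessels. Remove pial tissue from the fibrosis predictor, then fit with and without unresolved electrodes. If the conclusions differ, these data cannot settle the drug decision.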